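**Handout: effects that need a challenge**

A hasty reader would say that blocking RNA splicing promotes stress granules, since one inhibitor produces spots resembling them. In fact, splicing inhibition suppresses true granules. Resting cells have almost none to lose, so the suppression appears only when treated and control cells are both stressed.

Similarly, cells depleted of the export protein SEC23A deliver modest amounts of cargo to their surface almost normally. They fall clearly behind when cargo is abundant, probably because a related protein can no longer cover the shortfall. In both cases, an undemanding test conceals a real change.

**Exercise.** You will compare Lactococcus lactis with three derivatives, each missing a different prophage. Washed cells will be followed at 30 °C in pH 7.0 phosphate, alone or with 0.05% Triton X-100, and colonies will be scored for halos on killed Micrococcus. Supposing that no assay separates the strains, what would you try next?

**Solution.** Cells in plain buffer correspond to the resting or lightly loaded cells. With hardly any lysis, a difference has little room to show, and an influential prophage could be written off.

The analogy suggests adding stress, but cannot say which. Triton is a poor sole choice because it can mask differences, possibly those depending on an intact membrane. Equal halos don't exclude such differences either. Warming can reveal them, although the evidence comes from one strain family.

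Next, therefore, cross 30 and 37 °C with the presence and absence of Triton, treating detergent-free 37 °C as a main comparison. Divide at least three independent cultures of each strain among the four conditions, starting near OD600 0.7. Read every 15 minutes, compare percentage lysis within each condition, and repeat on another day.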